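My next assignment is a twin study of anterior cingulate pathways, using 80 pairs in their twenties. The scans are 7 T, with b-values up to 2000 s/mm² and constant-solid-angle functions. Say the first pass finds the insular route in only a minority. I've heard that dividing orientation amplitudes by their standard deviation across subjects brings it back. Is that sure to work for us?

It is very likely to restore streamlines, though not in everyone. With scans like ours, I can expect recovery in about nine of every ten people missing the route. Whether those streamlines trace actual axons remains unsettled.

Accepting the first pass would mislead me, since dominant anterior–posterior orientations in deep frontal white matter obstruct lateral tracking. So I'll align everyone, compute SD(v,d) per voxel and direction, and replace each amplitude F(v,d) in that region with F(v,d)/SD(v,d). Then I'll rerun with the same settings, report both outputs, and cite macaque tracing for the connection itself.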